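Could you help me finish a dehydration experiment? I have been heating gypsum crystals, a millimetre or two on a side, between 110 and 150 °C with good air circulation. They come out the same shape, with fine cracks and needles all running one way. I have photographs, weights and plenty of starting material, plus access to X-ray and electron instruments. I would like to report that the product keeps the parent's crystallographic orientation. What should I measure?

Base your claim on crystals ground to micrometre size before they enter the oven. Pieces as large as yours usually become randomly oriented bassanite beneath an orderly skin. The likely reason is that circulating air cannot reach internal water, which dissolves gypsum and precipitates new crystals. Your photographs would exaggerate the alignment, while bulk X-rays would conceal what there is.

1. Prepare two sizes. Pass freshly ground gypsum through a 35 µm sieve, keep other crystals whole, and heat both in open dishes at 130 °C for an hour.
2. Weigh before and after, dividing the percentage lost by 15.7 to estimate conversion. Near 20.9% you have reached soluble anhydrite, which soon rehydrates to bassanite in air. Use dry nitrogen for storage.
3. Make the key measurement by TEM. Deposit the fines from absolute ethanol on carbon-coated grids and capture diffraction immediately, covering several grains and positions. Aim for under about 3,000 electrons/Å². Your claim gains support when a porous grain, originally one crystal, still diffracts as one.
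4. Rule out damage. If weak h0l spots with odd l disappear, the beam has made insoluble anhydrite. Check emerging rings against CaO before calling them bassanite.
5. Obtain pole figures from the whole crystals, using an area detector and a complete rotation at 5° intervals. Expect little texture.
6. Stop one crystal after half an hour at 100 °C, while it is transparent, and inspect it in transmitted light. Internal pockets and fibres pointing every way suggest growth from water.

In your report, name the setting: the chains expected to become bassanite's c-axis lie along [101] in I2/a or I2/c, but [100] in C2/c. An exact relationship requires the parent's indexing as well. This picture rests on narrow evidence, so find your own crossover size by measuring several thicknesses with one technique, and retest for humid or sealed heating.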